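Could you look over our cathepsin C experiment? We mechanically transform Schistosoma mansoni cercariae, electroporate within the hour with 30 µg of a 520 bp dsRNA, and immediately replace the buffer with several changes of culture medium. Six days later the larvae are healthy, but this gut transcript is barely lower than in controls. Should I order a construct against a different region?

Flat readings like yours arise when medium changes remove dsRNA before the larvae can take it up, probably by swallowing. A pulse alone barely touches gut transcripts and roughly halves tegument ones, while continued soaking generally cuts both by over three quarters.

Keep your construct for now. Put about 400 fresh, unpulsed larvae in 1 ml of medium with 30 µg of dsRNA, and leave it there until day six. Experience varies among labs, so run your present procedure alongside, include irrelevant dsRNA for both, and compare by qPCR.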